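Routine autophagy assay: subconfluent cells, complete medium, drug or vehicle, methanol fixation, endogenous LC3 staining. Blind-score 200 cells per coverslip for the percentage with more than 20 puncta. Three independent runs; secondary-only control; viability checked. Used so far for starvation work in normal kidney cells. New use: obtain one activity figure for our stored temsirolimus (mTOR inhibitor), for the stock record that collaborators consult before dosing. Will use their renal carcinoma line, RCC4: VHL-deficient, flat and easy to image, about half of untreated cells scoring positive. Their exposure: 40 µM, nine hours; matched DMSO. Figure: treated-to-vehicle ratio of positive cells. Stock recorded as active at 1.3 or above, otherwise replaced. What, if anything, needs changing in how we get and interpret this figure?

With half of your vehicle cells already positive, the ratio cannot exceed about 2, and passing requires about 65% positive. Counting 600 cells per condition gives a sampling error of roughly 0.07 on the ratio, before variation between runs, so that is tight but workable. Blinding, matched DMSO and your staining and viability checks cover the ordinary artefacts.

The harder issue is what connects that count to the contents of the tube. Temsirolimus inhibits mTORC1 at low nanomolar concentrations, and 40 µM is thousands of times higher. A stock that had lost 99% of its activity would still deliver the equivalent of 400 nM, which should saturate that target. Badly degraded material could therefore pass, even though it might fail your collaborators if they rely on the additional effects that appear at micromolar doses.

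Next, mTORC1 inhibition promotes autophagosome formation, but those autophagosomes go on to lysosomes, where the LC3 signal is lost. You count the balance of formation and clearance. In RCC4, with its high baseline, good drug could speed up both and move few extra cells past 20 puncta, so you could discard a sound stock. Conversely, high-dose stress could slow clearance and raise the count without killing cells. Your starvation experience in normal kidney cells doesn't settle either possibility.

Adding a lysosomal inhibitor would help separate formation from clearance, but it would probably push both groups towards 100% positive, and the dose would still be saturating. Scoring puncta per cell would ease the ceiling, but would leave the dose problem too.

I would therefore drop the 1.3 rule and measure closer to the target. Run the stored stock beside fresh temsirolimus in RCC4, from about 0.01 to 100 nM, and blot for phospho-Thr389 and total S6 kinase across three independent runs. Record the fresh-to-stored IC50 ratio, with its uncertainty, as the activity figure, and replace the stock if the loss exceeds what your collaborators' dosing can tolerate.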